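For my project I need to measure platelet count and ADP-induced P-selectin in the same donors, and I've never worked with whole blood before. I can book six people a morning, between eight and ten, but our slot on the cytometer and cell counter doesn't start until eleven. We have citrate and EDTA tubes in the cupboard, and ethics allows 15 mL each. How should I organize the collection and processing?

Stimulate, stain and fix each citrate sample as it arrives, then read everything at eleven. P-selectin responses drift as blood stands, whereas EDTA counts will keep for those three hours.

1. Book donors 20 minutes apart, with a colleague drawing while you process. Prepare labeled reagent tubes beforehand.
2. Using a 21 gauge needle and minimal tourniquet, collect a 2 mL discard, a full 2.7 mL citrate tube, then 3 to 4 mL EDTA. Invert gently and keep at room temperature.
3. At a fixed interval, say 15 minutes after collection, add 5 µL citrated blood to 45 µL HEPES-buffered saline containing titrated CD41 or CD61 and CD62P antibodies. Include unstimulated, ADP (about 1 and 20 µM final) and isotype tubes, plus 20 µM TRAP-6 as a positive control.
4. Incubate for 20 minutes at room temperature in the dark, without vortexing or washing.
5. Add 0.5 to 1 mL of 0.5% formaldehyde in buffer and refrigerate in the dark.
6. At eleven, remix and count the EDTA tubes. Acquire 10,000 platelets per flow tube using log scatter and your platelet marker, recording percent positive and median fluorescence.

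Practice on one or two donors first, comparing immediate and three-hour readings of the fixed tubes. If the signal drifts, book donors later or move your slot. High unstimulated P-selectin usually means a difficult draw or rough handling.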